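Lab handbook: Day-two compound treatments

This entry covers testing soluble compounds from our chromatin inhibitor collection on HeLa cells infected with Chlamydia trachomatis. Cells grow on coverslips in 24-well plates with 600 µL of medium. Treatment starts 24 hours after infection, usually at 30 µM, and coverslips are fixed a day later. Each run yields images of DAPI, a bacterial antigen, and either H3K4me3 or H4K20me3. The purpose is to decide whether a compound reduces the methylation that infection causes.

1. **Reserve untouched wells first.** Changing the medium at 24 hours partly suppresses the next day's hypermethylation. If every well is refreshed, compound and vehicle remain comparable, but the phenotype shrinks without anyone seeing the loss.

2. **Lay out eight groups in triplicate.** Use untouched, fresh medium only, vehicle, and compound, each with and without infection. Every treatment needs its own uninfected baseline.

3. **Add compound without replacing the medium.** This avoids feeding the cells. Use added volume = well volume × final concentration / (stock concentration − final concentration). Our usual dose requires 1.8 µL of 10 mM stock.

4. **Premix in the well's own medium.** Take out about 100 µL, add stock or solvent alone, pipette it back, and rock. Premixing spreads the dose evenly.

5. **If a compound requires replacement, replace its vehicle medium too.** Leave the untouched wells as they are. Hold seeding density, volume, and feeding times steady across runs, because all affect the state of the medium.

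6. **Score single nuclei with inclusions masked.** DAPI labels bacteria too. Record intensities and the percentage of nuclei over twice the mean of identically treated uninfected nuclei, since an average can hide a responding minority.

7. **Read the controls before the compound.** Untouched infected wells must show hypermethylation. The drop from these to fresh-medium wells is the refeeding loss, and any drop to vehicle wells points to solvent or handling. Compare compound with vehicle last.

8. **Quantify the bacterial stain.** Methylation tracks load, so an antibacterial compound can pass for a chromatin inhibitor.

The evidence for the refeeding effect is limited to these two marks in HeLa cells, and its cause is uncertain. Dosing into existing medium is a reasoned precaution, so use step 7 to verify it on your own plates.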